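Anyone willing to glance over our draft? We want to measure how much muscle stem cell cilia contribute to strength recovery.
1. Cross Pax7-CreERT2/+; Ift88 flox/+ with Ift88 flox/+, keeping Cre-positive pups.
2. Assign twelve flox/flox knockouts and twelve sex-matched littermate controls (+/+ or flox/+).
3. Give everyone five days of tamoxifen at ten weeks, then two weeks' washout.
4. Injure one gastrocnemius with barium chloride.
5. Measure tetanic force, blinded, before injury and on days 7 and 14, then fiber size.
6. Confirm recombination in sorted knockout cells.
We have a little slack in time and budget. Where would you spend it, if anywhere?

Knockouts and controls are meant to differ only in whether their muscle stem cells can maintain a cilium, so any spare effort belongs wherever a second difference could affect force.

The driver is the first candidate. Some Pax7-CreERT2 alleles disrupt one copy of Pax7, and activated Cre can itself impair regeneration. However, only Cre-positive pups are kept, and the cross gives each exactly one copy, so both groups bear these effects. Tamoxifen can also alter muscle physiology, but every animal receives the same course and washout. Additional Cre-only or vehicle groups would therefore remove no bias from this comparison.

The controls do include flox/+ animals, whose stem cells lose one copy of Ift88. They would make up about eight of the twelve, so the reference value rests mostly on the assumption that one copy is as good as two. If, for illustration, they had half the knockout deficit, pooling would erase a third of the effect being measured. That arithmetic shows what is at stake, but it cannot say whether the assumption fails.

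Observation suggests that it can. Deleting one Ift88 allele in adult muscle stem cells can reduce both ciliation and regeneration, although the evidence is too slight to say by how much. Comparing eight heterozygotes with four wild types afterward would offer little reassurance, since a real difference could easily be missed.

The cross already provides a cleaner control. One pup in eight is Cre-positive and +/+, the same proportion as the knockouts, so about a hundred births should yield twelve of each on average.

Spend the slack on a few additional litters to secure sex matching, and use twelve tamoxifen-treated, Cre-positive +/+ littermates as the controls, excluding flox/+ animals. The other steps can stay as drafted.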